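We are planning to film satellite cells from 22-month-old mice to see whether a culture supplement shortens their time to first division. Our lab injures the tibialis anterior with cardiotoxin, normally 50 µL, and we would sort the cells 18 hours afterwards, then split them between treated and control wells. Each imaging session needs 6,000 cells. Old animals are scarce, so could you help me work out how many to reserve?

Reduce the injection to 10 µL, at your usual concentration, before estimating numbers. With cardiotoxin, as with barium chloride, a large volume kills more satellite cells and delays division in those that remain. At 50 µL you would spend extra mice, and could mistake slowness caused by the injection for slowness caused by age. Successful repair with your standard dose does not rule this out, because the difference is transient.

Inject along the muscle with a microsyringe, providing anaesthesia and pain relief. Begin with a small pilot at 18 and 48 hours, plus uninjured mice of the same age. The ratio of injured to uninjured counts estimates what remains. Verify it by Pax7 staining at several depths, and refine placement if areas escape damage.

Then calculate muscles per session as 6,000 divided by a yield near the bottom of your 18-hour range, rounding up. Young mice lose about half their cells even to 10 µL of barium chloride, but that guide is thinly supported and may not transfer to aged muscle or cardiotoxin. Publish your yields with the division times.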